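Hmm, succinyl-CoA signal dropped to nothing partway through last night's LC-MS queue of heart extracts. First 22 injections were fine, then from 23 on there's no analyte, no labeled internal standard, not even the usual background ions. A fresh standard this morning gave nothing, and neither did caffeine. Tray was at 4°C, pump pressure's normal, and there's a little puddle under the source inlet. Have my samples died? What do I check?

Your samples are probably not the problem. That puddle points to a leak between the column and the sprayer, so nothing is reaching the MS. Degradation wouldn't remove caffeine or the background ions, and pressure can stay normal because the column supplies most of the resistance.

First, recap the extracts and put them at -80°C, since succinyl-CoA hydrolyses even at 4°C. Then stop the flow, put the MS in standby and let the source cool. Dry the area, restart at low flow with the high voltage off, and touch a tissue to each joint from the column outlet through the divert valve to the probe. Most likely a PEEK fitting has slipped or the tubing has split. Recut it square or replace it, and seat it fully with a new fitting.

If it leaks again, or pressure jumps when you connect the probe, a blocked spray capillary probably forced the joint open. Flush it with water and then 50% methanol, or replace it. Heart extracts can do this, so spin them hard and transfer the supernatants before rerunning.

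Once it's dry, look for a steady spray and the usual background, then inject caffeine and fresh succinyl-CoA. If there's still nothing, infuse tuning mix directly into the probe. A signal puts the fault upstream, in the tubing or divert valve. With no signal, check nebuliser gas, spray voltage and vacuum readbacks, and call the engineer if those are normal.

Before restarting the queue, reinject one of the early samples and compare its raw internal standard area with last night's. Labeled succinyl-CoA added at extraction corrects for decay as long as both peaks remain quantifiable, but a different labeled compound may not. If they're too weak, extract spare tissue. Rerun from 23 in short batches with fresh calibrants, checking vial volumes since the failed injections still drew sample. Include 20 to 22 if their internal standard was already slipping.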